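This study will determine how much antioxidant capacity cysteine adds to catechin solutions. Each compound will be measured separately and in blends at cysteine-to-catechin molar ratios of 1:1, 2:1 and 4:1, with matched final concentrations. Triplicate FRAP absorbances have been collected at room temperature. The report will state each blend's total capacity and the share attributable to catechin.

Totals will be remeasured by CUPRAC, in which phenol and thiol responses are approximately additive. Catechin's share will come from CUPRAC aliquots pretreated with five moles of mercury(II) acetate per mole of cysteine, handled as highly toxic waste. Masked blends must match catechin alone within about 10%, since evidence covers few compounds.

Any FRAP excess will be reported as assay bias. Even a barely responsive thiol at 2:1 can roughly double a phenol's reading, occasionally nearly quintupling it. We will not correct by recycling stoichiometry, which tends to underestimate this inflation.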